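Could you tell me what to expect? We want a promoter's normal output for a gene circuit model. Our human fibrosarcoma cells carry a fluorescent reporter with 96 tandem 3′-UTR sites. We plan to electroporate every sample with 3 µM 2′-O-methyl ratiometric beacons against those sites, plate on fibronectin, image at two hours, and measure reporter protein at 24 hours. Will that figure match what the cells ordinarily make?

Most people would fear antisense knockdown, but 2′-O-methyl probes don't recruit RNase H, and yours bind beyond the coding region. I'd look instead at the fact that every sample has a label attached to the working molecule, while you intend to call the result normal.

A label in a living cell can change what it reports, and replicates then repeat the change faithfully. A genetic line used to mark fly neurons can apparently shorten their branches, possibly through toxicity, so brain after brain shows the same misleading shape.

Your beacon is that shared label, although the direction has to be known from experience with these probes. Expect the protein figure to be high, and your model to overrate the promoter.

In this system, loading at 1.6 µM or more raises both reporter mRNA and protein by 24 hours, probably by stabilising the transcript. Not every cell line responds. Detection levels off at about 0.4 µM, so your extra probe finds no more transcripts. Confirm that plateau against coding-region single-molecule FISH at five hours, and take the lowest dose on it, likely 0.4–0.8 µM. Then, as a separate test, compare quantitative RT-PCR and flow cytometry at 24 hours with cells electroporated without probe.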